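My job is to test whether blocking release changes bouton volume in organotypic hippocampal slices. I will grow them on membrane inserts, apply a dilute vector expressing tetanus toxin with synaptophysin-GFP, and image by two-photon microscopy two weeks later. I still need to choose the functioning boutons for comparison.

Brightness is my only sign of treatment, and a detection floor always drops the weakest real cases. Mass spectrometry software can do this, keeping a compound's strong ion while filtering out its faint relatives.

My faint relatives would be axons making enough toxin to cleave VAMP2, which release requires, but too little GFP to see. Using them as controls would flatten any volume difference.

In sparsely infected cultures, many apparently unlabeled terminals can lack VAMP2, whatever the cutoff. For slices that is a suspicion, which I'll check by staining for uncleaved VAMP2 against toxin-free tissue. I'll give sister slices a matched reporter-only virus on the same day, keep both infections sparse, and compare green boutons with green boutons.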